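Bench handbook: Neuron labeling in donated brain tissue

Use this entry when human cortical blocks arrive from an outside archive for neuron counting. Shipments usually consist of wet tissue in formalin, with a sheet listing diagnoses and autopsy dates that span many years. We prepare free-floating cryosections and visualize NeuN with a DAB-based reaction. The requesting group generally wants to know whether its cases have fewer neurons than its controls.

Most people reach for their usual NeuN monoclonal, which may leave long-fixed neurons invisible.

1. **Start with mouse Abcam ab104224 at 1:5,000.** It can stain twenty-year tissue. Rabbit ab177487 handles one-year tissue but may fail from five years, despite also being monoclonal.
2. **Try the shipment's oldest and newest blocks first.** Labs get differing results, so let performance decide.
3. **Pair cases with controls fixed equally long.** Formalin storage can weaken NeuN, Iba1 and Nissl while boosting GFAP, which resembles disease.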